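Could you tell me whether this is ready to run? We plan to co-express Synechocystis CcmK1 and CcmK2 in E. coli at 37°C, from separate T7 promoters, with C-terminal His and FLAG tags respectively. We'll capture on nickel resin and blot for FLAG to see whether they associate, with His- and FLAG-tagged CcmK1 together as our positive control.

You're judging two proteins through one tagged version of each, and attachments can change how proteins associate. A mutant kinase, for instance, can gather at ciliary tips with a green fluorescent tag but not a different one, possibly because the green tag clusters.

To mislead you, a tag must sit where the protein tolerates it poorly. That happens with CcmK3 and CcmK4, where two C-terminal tags understate association, so His belongs on CcmK4's N-terminus.

Your pair, however, is CcmK1 and CcmK2, for which two C-terminal tags work. Go ahead with these constructs. Induce with 0.2 mM IPTG for three to four hours, capture the bait, and read the FLAG band against your control.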